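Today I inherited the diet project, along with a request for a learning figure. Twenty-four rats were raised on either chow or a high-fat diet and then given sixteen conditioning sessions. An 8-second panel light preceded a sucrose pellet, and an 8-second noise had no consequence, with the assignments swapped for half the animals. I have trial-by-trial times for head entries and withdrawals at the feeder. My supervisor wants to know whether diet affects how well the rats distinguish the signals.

What would knowing the signal look like in these files? One rat might camp at the feeder, another bob in and out, and another just get there faster. Such differences arise under identical conditions, and a rat's style on day four need not be its style on day sixteen. If I plot only feeder time, I will overlook real learning and might blame the diet.

So I need entries, percentage time and reversed latency, meaning 8 seconds minus the wait until first entry, for every presentation. No feeder activity means zero on all three. I will treat a head already in place as an instant arrival throughout.

The important thing is to combine these inside each animal. I will stack one rat's trials, both signals and all days together, and convert the three columns to z-scores. Standardizing signals or days separately would subtract away the learning. Should the curves separate only late, I will consider a shared late block of sessions so early variability does not set the weights.

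Then comes one principal component analysis per rat, blind to signal. Multiplying the three z-scores by the first component's loadings and adding them gives each trial's PC1, which I will orient so that approach is positive. Its means by rat, signal and session go into a mixed ANOVA, where diet × signal and diet × signal × session address the question.

The figure needs four panels, since I must analyze and show the three original measures too. If diet differences disappear in PC1, I will suspect response style. If they remain, a discrimination deficit is more credible. General eagerness for sucrose has to be judged from the raw panels, because z-scoring removes overall levels.

Only one laboratory's evidence backs this, and individually weighted scores are not perfectly comparable. I will read through each animal's loadings and curves for signs that PC1 merely reflects drift, and describe a rat as failing to learn only when all four panels say so.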